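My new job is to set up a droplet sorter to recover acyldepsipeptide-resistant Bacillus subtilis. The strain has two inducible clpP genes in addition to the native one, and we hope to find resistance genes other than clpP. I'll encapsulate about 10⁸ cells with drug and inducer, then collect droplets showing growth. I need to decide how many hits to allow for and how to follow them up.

One mutated clpP copy is enough for resistance in an engineered B. subtilis strain like this, so plates yield roughly the single-copy frequency of one per million. I'll allow for about a hundred hits, where multiplying per-copy frequencies would predict none. To check this in droplets, I'll run independent parent and induced cultures at matching multiples of their own minimal inhibitory concentrations, comparing hits per viable cell. Native-copy mutants resist most strongly, and added-copy mutants less, so modest resistance won't signal novelty. Every hit gets all three copies and promoters sequenced first.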